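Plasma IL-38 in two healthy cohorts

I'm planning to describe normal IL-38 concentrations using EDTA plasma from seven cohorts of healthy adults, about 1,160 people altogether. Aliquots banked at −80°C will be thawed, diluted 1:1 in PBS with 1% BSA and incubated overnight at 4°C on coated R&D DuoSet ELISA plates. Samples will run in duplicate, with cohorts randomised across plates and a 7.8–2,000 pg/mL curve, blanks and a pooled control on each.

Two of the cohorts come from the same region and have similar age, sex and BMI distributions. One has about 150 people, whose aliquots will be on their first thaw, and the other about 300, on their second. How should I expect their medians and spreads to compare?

If this comparison misled you despite good curves, blanks and pooled controls, the first place to look would be sample history. Thaw number coincides with cohort, and plate randomisation cannot reveal losses that occurred beforehand. However, the difference is only one extra thaw of a small protein in protein-rich EDTA plasma stored at −80°C, and the ELISA needs only its epitopes to survive. My rough expectation is a change of zero to ten percent. Healthy IL-38 readings vary between people by orders of magnitude, so you would probably need a loss of a third or more to separate these medians convincingly. That is unlikely from one cycle.

Your controls would also miss donor-specific antibodies that bridge the capture and detection reagents, which BSA does not block. These could inflate some high readings, so check dilution behaviour and IgG blocking before treating the extreme tail as a normal limit. There is no reason, though, for such donors to be much commoner in either of two similar cohorts.

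You should expect similar medians and broadly overlapping, strongly right-skewed distributions, with no appreciable downward shift in the second-thaw cohort. Both will probably include values below your plasma quantification limit of 15.6 pg/mL and a few very high ones. Interquartile ranges should be comparable. The cohort of 300 may have a wider overall range simply because it samples more extremes, and its median will be roughly 1.4 times as precise.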